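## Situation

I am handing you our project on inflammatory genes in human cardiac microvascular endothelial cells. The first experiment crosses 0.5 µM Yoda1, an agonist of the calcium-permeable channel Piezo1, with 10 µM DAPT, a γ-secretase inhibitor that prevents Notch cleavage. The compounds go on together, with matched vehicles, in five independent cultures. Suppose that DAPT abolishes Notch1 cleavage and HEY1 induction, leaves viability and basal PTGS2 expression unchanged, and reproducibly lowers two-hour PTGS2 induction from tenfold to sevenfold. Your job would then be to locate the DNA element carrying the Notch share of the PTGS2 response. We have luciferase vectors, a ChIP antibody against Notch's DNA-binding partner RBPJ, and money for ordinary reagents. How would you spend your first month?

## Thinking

The natural move is to clone PTGS2 fragments and ChIP for RBPJ, so let's see what that needs. Deletion mapping works best when a known factor drives a large response through a short stretch of DNA. We have a 30% reduction caused by a drug. That would be hard to follow through transfections, and it may not belong to a Notch element at all.

Could DAPT simply be harming the cells? Unchanged viability and basal PTGS2 argue against that, and five cultures make noise unlikely. Could incomplete inhibition be hiding a larger Notch contribution? Hardly, with cleavage and HEY1 induction abolished.

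But does DAPT leave the stimulus intact? When a ligand activates Notch, the inhibitor acts downstream of a fairly specific input. Our input is a membrane-sensitive channel opened by a hydrophobic agonist, added alongside twenty times as much of another hydrophobic compound. From background knowledge, 0.5 µM Yoda1 is usually submaximal, and PTGS2 responds strongly to calcium. Slightly less calcium entry could therefore turn tenfold into sevenfold. Basal expression would not reveal that, and HEY1 would disappear either way. I don't know that DAPT does this, but nothing here excludes it, or an effect through another γ-secretase substrate.

Would ChIP settle it? An RBPJ peak could exist without contributing anything. Worse, reporter deletions could lead us to a calcium-responsive element whose loss removes DAPT sensitivity, and we would call it the Notch element.

So I would leave the vectors in the freezer and spend the month testing whether there is a Notch share. In week one, I would measure calcium responses to 0.5 µM Yoda1 with and without DAPT, added together exactly as before. In the remaining weeks, I would repeat the original experiment with RBPJ knockdown and control cells, confirming loss of HEY1 inducibility and comparing PTGS2 levels as well as fold changes.

If calcium entry is intact and knockdown removes DAPT's effect, mapping starts in month two. If DAPT still lowers PTGS2 without RBPJ, I would abandon the element search.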